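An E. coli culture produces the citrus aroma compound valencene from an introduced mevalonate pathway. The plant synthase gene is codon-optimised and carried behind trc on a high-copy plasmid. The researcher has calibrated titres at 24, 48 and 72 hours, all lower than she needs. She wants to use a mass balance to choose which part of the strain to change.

Reading low titre as weak precursor supply could send her to the wrong end of the pathway. Let F be the farnesyl diphosphate concentration and E the active synthase concentration. Ignoring growth and side reactions,

dF/dt = supply(F) − kcat × E × F/(Km + F).

Supply falls as F rises, because farnesyl diphosphate inhibits mevalonate kinase. When E is small, F climbs until supply drops to match consumption. Scarce synthase can thus resemble a weak pathway, and production can never exceed kcat × E. Optimised codons and high-copy trc do not guarantee a large E.

She should therefore raise E selectively, placing the synthase under T7 on a ColE1-type plasmid in a DE3 host, with the pathway under lacUV5 on p15A. Adding IPTG alone would induce both modules. Relative to a trc control in the same background, the model predicts more soluble enzyme, lower F and higher titre.

She needs to check those predictions, because the mechanism is unproven and the evidence sparse. Bacterial synthases can yield roughly threefold more, while a plant enzyme may add only a fifth.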